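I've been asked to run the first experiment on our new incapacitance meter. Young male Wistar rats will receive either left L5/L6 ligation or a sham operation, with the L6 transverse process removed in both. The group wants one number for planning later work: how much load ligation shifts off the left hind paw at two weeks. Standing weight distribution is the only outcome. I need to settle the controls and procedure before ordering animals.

Shams like these put weight on the operated paw much as naive rats do at two weeks, with no detectable difference. That is the property I need in a reference group.

I do remember that normal stance can coexist with hyperalgesia. When that paw is pressed with above-threshold forces, some shams at any rate respond more than unoperated rats. Other labs' experience is uneven, so if I wanted to call ours recovered, I would have to check by grading those responses alongside a naive group. But my only outcome is load, and I am making no claim about whether the controls feel pain. The usual design fits.

First, I'll decide how narrow the confidence interval must be for planning purposes and size the groups accordingly. I'll calibrate both plates with known weights and accustom the rats to the holder over several days.

Next, I'll record preoperative readings and assign the operations at random. Someone else will hold the allocation list. Both groups will have the same incision, so the scar won't tell me which is which.

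On day 14, I'll wait until each rat is still and facing forward, with one hind paw on each plate and no leaning on the wall. I'll take three readings, using the same averaging time as at baseline. For each, the left paw's share is 100 × left load / (left load + right load), so an even stance gives 50%.

Then I'll average the readings within each rat, since the animal is my unit of analysis, and subtract its preoperative share. The number the group wants is the mean change in ligated rats minus the mean change in shams, in percentage points, with its confidence interval.

Nothing in that calculation calls for painful filament testing or a third group. I'll order rats for ligation and sham surgery only.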